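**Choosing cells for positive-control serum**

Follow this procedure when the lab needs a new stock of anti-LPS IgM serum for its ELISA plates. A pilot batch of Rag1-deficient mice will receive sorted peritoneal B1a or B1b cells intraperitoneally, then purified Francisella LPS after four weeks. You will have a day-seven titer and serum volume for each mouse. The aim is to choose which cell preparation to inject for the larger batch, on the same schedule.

Compare the two preparations directly. Mice given B1a cells can later harbor both subsets, and because laboratories disagree on this, anyone attributing antibody to a subset should count both. Here you only need to know which injection yields more usable serum, and the answer holds whichever cells secrete the IgM.

1. Allocate recipients at random and give equal cell numbers, so that the preparation is the only planned difference.
2. Titrate all sera against the current control stock, which puts different plates on one scale.
3. Subtract the signal from uncoated wells, so that nonspecific binding does not inflate the titers.
4. Multiply each mouse's titer by its serum volume, since both determine how many plates it will supply.
5. Compare mean yields and their spread between groups, to avoid choosing on the strength of one unusual animal.
6. Select the preparation with the higher yield. If yields are similar, take the one that needs fewer donors, and label the stock with the population injected.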